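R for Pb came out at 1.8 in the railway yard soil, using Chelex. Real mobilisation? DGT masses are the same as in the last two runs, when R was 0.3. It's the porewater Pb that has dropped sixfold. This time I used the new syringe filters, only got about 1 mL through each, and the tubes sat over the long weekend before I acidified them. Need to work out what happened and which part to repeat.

Almost certainly not. R shouldn't exceed 1 with steady porewater concentrations, and unchanged DGT masses point to Pb lost from the porewater samples. My bet is sorption to the new filters, which is worst in the first millilitre. Tube walls come second, especially if you transferred the samples before acidifying.

1. Leave the original tubes in 2% nitric acid for 48 hours and remeasure. Recovered Pb indicates storage loss.
2. Split fresh porewater between the old and new filters, acidifying immediately. A lower result with the new ones implicates sorption or tighter colloid removal.
3. Repeat only the porewater, from soil at the same moisture and equilibration time. Use the old filters, centrifuge enough to discard the first 2 mL, and acidify at once.

Keep the DGT results and discard the 1.8.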